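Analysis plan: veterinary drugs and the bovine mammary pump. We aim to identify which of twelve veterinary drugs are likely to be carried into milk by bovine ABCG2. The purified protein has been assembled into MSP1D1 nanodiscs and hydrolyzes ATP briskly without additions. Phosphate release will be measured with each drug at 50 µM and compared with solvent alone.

Drugs that lower hydrolysis will remain candidate substrates, alongside those that raise it. With human ABCG2, transported topotecan stimulates in liposomes yet slows hydrolysis in nanodiscs, probably by delaying closure of the transporter. The smaller estrone-3-sulfate stimulates in both, so a brisk baseline can still rise.

Because this pattern is not established for the bovine protein, we will titrate each drug in nanodiscs and proteoliposomes, with drug-free, stimulator and inhibitor controls, and report absolute rates separately for each system. Final assignments will require ATP-dependent uptake of the drug itself into vesicles.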